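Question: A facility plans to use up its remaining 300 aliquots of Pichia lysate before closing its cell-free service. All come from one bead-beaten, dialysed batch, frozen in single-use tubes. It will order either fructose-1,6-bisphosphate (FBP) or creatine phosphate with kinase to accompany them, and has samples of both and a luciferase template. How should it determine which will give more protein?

Model answer: Repeated freezing and thawing is an obvious concern, but single-use tubes remove it.

The comparison places two different systems in one preparation. Such tests can underrate whichever is less suited to it, and mislead when the ranking is carried over to other conditions. Dialysis probably removes small molecules that glycolysis needs, so FBP may lose here even though it can win in crude Pichia lysate.

However, this ranking will be carried nowhere else. The order serves only the existing aliquots, all already dialysed. Any handicap that FBP suffers in the test will also apply in use, and its performance in a different lysate cannot change the purchase.

The facility should simply compare the two in that stock, starting at 20 mM with 35% lysate, using replicates and no-template controls. After routine tuning of each, it should order the higher-yielding source, which will probably be creatine phosphate with kinase.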